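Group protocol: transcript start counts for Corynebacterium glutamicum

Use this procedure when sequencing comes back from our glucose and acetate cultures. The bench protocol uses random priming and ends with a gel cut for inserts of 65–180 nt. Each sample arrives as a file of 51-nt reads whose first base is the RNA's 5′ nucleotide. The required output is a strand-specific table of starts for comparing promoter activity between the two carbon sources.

The natural first move is to align the raw files end-to-end, trusting the gel. Short inserts can survive that selection, however, and their adapter tails can cost you around half the library.

1. Plot where our 3′ adapter begins in the reads. Supply the actual primer tail, because default checks may miss it.
2. Trim only the 3′ side, record lengths, and align all reads. If adapter is rare and nearly everything maps at full length, skip step 3.
3. Shorten failures base by base, setting each aside at its first exact prefix match. Stop near 15 nt, and check that limit with shuffled reads to control chance hits.
4. Count first bases by strand and length, separating full-length reads, adapter-confirmed short inserts and other rescues. A promoter can dominate one class and barely appear in another. Split ambiguous reads equally among their locations, and also save unique-only counts.
5. Confirm that the mapping gain fits the number of mappable adapter-bearing reads and falls at known starts, as genuine recovery should.
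6. Treat abortive transcription as only a possible explanation for short inserts, because random priming also shortens them.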